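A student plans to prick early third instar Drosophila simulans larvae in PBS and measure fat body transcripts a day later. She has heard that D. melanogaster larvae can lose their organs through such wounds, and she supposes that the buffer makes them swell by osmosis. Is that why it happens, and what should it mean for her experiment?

**What actually happens?** In early third instar D. melanogaster punctured in PBS, gut and fat body can burst from the wound. She should plan for this in so close a relative.

**Is osmosis responsible?** That is a guess. Puncturing under mineral oil may prevent the loss, but why it would help is unknown.

**What should she do?** If organs emerge, she should try oil first. She should prick about 30 larvae per medium, alternating PBS and oil with identical handling, and switch if oil leaves clearly more intact survivors the next day.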